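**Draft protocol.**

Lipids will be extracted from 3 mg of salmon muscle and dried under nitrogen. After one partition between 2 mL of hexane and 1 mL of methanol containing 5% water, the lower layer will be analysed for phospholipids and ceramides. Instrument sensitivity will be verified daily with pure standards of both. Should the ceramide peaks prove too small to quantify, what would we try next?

**Comments.** Most people would blame the spectrometer, but your daily standards cover that.

Look instead at the portion you never measure. A separation can quietly divert one kind of target while delivering the others intact. Migration assays suffer this way when cells cross a membrane, drop off it, and escape a count of its underside.

Your ceramides may likewise be sitting in the hexane, making the muscle seem to contain very little. With mouse pancreas, 5% water lowers their signal by over half relative to anhydrous methanol, with no apparent chain-length trend. Using 2% costs about a quarter and still removes most fat. Oily fish needs its own test:

1. Partition pooled extract in triplicate at 0%, 2% and 5% water.
2. Measure ceramides and triglycerides in both layers, correcting for dilution and response. Drier methanol should hold a larger ceramide share.
3. Choose the least water that clears enough triglyceride.
4. If signal remains weak, back-extract the hexane with fresh methanol phase and recheck fat carryover.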